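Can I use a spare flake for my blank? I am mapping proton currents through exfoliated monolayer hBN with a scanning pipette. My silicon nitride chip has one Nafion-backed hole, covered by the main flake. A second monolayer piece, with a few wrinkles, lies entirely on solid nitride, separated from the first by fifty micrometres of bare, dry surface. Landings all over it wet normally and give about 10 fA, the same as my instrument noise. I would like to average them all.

Yes, average them. Wrinkles can spoil a supported blank when the cavity under them reaches an electrolyte-backed hole, giving protons that cross the monolayer an onward path, probably through water. Your spare piece covers no hole and does not touch the flake that does, so its wrinkles have no route to the Nafion. There is nothing to trace or mask. Use the settled portion of each landing, with the same dwell and amplifier settings as your main scan, and report the mean and standard deviation as your blank.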